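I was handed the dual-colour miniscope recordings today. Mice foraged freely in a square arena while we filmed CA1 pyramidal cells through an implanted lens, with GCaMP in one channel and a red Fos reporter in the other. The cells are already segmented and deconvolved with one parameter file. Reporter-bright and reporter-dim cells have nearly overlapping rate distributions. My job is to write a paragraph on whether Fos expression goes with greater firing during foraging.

Writing "no difference in firing" could erase a real effect. In slices, a spike produces a smaller calcium transient in a Fos-induced CA1 cell than in a non-induced one, although kinetics and intrinsic electrophysiology are alike. Using a miniscope won't remove a difference that belongs to the cells. Our single parameter file probably shortchanges the bright group, so the overlap hints at extra spikes or different patterning.

What would I need to put a number on it? I need slices with our reporter, indicator and expression method, imaged while I drive counted spikes and bursts in current clamp. Dividing bright cells' integrated ΔF/F per spike by that of dim neighbours gives g. Provided responses are roughly linear, I then divide the arena's bright-to-dim ratio of integrated ΔF/F per second by g, carrying through the variation between mice.

I can't borrow a factor. The evidence rests on slices from one reporter line, so even the direction needs checking with ours.

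For now I'll write: "Inferred rates were similar, but Fos-high cells may fire more, given their smaller spike-evoked transients ex vivo."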